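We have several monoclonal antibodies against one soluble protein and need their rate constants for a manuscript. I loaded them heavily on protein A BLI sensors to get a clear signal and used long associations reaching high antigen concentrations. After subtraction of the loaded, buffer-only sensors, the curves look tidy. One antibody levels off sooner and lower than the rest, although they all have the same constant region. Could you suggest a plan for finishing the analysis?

The early, low plateau may be real, but it is also what you would see if antigen binding sped that antibody's release from protein A. Your reference reports only the departure of free antibody, so it can look excellent while complexes are leaving. With a load five times the antigen signal, shedding a tenth costs about half the response.

1. Set up a challenge for every antibody, since identical constant regions can behave differently. Use three equally loaded sensors, one each for your highest antigen concentration, an unrelated protein, and buffer. Check the antigen against an unrelated antibody too.
2. Continue for as long as two hours. This matters most, because an affected trace rises, flattens and only later falls.
3. Read the data before subtraction. Suspect release when the matching antigen alone produces a faster fall than buffer. A drop beneath the reference is persuasive, but release can occur without one.
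4. Where you find it, attach the antibody covalently to amine-reactive sensors and repeat the kinetics. Dividing by the reference's remaining fraction will not repair the old curves. Brief associations with little antigen reduce the distortion, though they may stop short of equilibrium.
5. Where you find none, subtract as usual, but publish long-run constants only after covalent coupling yields the same shapes and values.
6. If you must describe an affected run, fit the subtracted association with the approximation S(t) = α[Rm − L(1 − exp(−kloss·t)) + D(t)], where α = 1 − exp(−(kon·C + koff)t). C denotes antigen concentration, Rm the amplitude without loss, L the antibody load, kloss the release rate of complexes, and D the decline of the reference. Hold koff at its covalently measured value. The answer is sensitive to initial guesses, so keep it for comparisons.

In the manuscript, avoid attributing any release to a conformational change, as that explanation remains unproven.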